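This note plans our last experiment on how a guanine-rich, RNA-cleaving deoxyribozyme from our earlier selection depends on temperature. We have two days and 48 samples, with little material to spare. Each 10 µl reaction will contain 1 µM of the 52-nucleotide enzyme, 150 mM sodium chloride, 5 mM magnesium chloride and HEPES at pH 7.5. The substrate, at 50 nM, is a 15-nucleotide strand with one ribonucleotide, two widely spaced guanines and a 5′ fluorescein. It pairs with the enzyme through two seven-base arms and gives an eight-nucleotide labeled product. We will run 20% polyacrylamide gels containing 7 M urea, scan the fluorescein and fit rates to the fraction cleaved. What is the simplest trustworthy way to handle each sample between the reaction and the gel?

The usual handling is to stop each sample in formamide and EDTA, heat it briefly and load it. With so little material, we should see whether anything here defeats that.

The guanine-rich enzyme might form a quadruplex that survives urea. But we only see fluorescein, which is on the substrate, and two widely spaced guanines give that strand no realistic way to form or join a quadruplex. An oddly migrating enzyme would be invisible.

Could the excess enzyme hold on to labeled strands and shift them? It grips through just two seven-base arms, and the product keeps only one. Those short helices should melt in hot formamide and stay apart in a warm 7 M urea gel, so we have no need for a competitor strand or cleanup.

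Could cleavage continue after stopping? Each reaction holds 10 µl × 5 mM = 50 nmol of magnesium, while 20 µl of 20 mM EDTA supplies 400 nmol. Even if sodium supported some activity, formamide would disrupt substrate pairing. Brief heating near neutral pH with magnesium chelated should barely touch the single ribonucleotide.

Will we have enough signal? We start with 10 µl × 50 nM = 0.5 pmol, so loading half gives 0.25 pmol, enough for a laser scanner. Since we measure a fraction within each lane, loading differences cancel.

Let's stop each reaction at its time point by mixing in 20 µl of 95% formamide with 20 mM EDTA at pH 8, keep it cold and dark, then heat for two minutes at 90°C and load 15 µl on a prerun gel. We should put tracking dye only in a spare lane, because bromophenol blue can run near our eight-nucleotide product and distort its signal. I am confident we will get two clean bands that reflect cleavage at the moment of stopping.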